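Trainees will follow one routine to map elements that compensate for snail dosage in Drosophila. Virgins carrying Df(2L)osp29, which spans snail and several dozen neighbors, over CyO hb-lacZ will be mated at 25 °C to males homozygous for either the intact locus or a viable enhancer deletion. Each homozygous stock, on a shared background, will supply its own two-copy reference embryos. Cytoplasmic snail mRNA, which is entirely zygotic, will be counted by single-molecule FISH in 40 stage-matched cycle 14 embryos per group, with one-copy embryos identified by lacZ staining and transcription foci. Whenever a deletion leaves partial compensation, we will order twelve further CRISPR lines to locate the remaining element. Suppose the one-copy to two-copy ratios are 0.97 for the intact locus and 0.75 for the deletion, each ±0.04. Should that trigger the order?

With no compensation you would expect 0.50, so 0.75 ± 0.04 looks clearly partial, and clearly below 0.97. Could the deletion simply weaken the enhancer? Its own homozygous reference takes care of that. Misclassified embryos could raise the ratio, but lacZ and transcription foci together make that unlikely, and stage matching limits timing differences.

What else differs between numerator and denominator? The mothers do. Every one-copy embryo comes from a deficiency-over-balancer female, and every reference embryo from a homozygous stock female. Snail mRNA being zygotic rules out deposited transcript, but its production and turnover in cycle 14 still depend heavily on maternal products, including the Dorsal pathway. Halving several dozen genes in the mother, or carrying the balancer, could change snail output without the embryo sensing snail dosage at all.

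Does the intact control remove that worry? Both crosses share those mothers, so the drop from 0.97 to 0.75 does support a role for the enhancer. But your order depends on the gap between 0.75 and 0.50, and that baseline assumes equivalent eggs. A maternal boost could contribute to both ratios and leave you searching for a second element that does not exist. I can't tell from these data whether it does, but the routine would repeat the same ambiguity for every deletion, at twelve lines a time.

Reversing the cross tests this with stocks you already have. It still halves the neighbors in the embryo, but gives one-copy and reference embryos the same kind of mother.

So I would not let this result trigger the order, and I'm fairly confident of that. First mate deficiency-over-balancer males to virgins from each homozygous stock, and order only if the deletion ratio stays clearly above 0.50 with the deficiency inherited from the father.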